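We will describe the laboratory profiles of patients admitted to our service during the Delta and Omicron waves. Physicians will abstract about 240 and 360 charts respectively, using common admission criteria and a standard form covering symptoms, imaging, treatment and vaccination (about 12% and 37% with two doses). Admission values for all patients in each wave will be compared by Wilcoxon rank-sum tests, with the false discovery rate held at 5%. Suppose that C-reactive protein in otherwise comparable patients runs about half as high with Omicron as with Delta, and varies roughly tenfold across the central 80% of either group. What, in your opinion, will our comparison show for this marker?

C-reactive protein reflects the liver's response to inflammatory signals, chiefly interleukin-6, whatever their cause, and the rank-sum test responds to how often a patient from one wave has a higher value than a patient from the other. A tenfold range across the central 80% implies a standard deviation of about 0.9 on the natural log scale, assuming roughly log-normal values. A halving is a shift of 0.69, so a random Delta patient would exceed a random Omicron patient about 71% of the time. With 240 and 360 patients, that lies roughly eight to nine standard errors from chance.

Vaccination could produce a signal in the same direction, since coverage is 25 percentage points higher in the later group. If vaccination itself halved the marker among admitted patients, which is a generous assumption, and the variants did not differ at all, the Omicron group would run only about 16% lower. That might reach borderline significance, but it falls far short of a halving, which would require vaccination to lower the marker roughly sixteenfold. Here it would at most modestly enlarge a real difference.

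Bacterial coinfection or steroids given before admission could raise or suppress individual values. To hide a twofold shift, these would have to affect a large share of patients very unequally between waves, which is unlikely with common admission criteria and samples taken on arrival.

The comparison should therefore show clearly lower C-reactive protein in the Omicron wave, with a median about half the Delta value or slightly less, and a p-value far below 0.001 that comfortably survives false discovery rate correction. The distributions will still overlap substantially, so the marker will distinguish the groups much better than it distinguishes individual patients.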